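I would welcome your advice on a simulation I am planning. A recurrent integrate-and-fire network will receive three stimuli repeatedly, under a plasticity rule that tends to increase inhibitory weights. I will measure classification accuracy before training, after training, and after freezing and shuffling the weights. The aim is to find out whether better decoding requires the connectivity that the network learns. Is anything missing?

Your rule raises overall inhibition, and in simple classification like this, that alone recovers nearly all of the gain. Freezing and shuffling can still reduce accuracy to chance, so a collapse would not show that learned connectivity was required.

Add a never-trained network with plasticity disabled. Measure g, inhibitory over excitatory synaptic strength, before and after training. Sample new weights from the initial distribution and scale the inhibitory ones by final g over initial g. Give all networks the same inputs and their own readouts, scoring held-out responses across seeds. Do not credit learned connectivity with any gain this control reproduces.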